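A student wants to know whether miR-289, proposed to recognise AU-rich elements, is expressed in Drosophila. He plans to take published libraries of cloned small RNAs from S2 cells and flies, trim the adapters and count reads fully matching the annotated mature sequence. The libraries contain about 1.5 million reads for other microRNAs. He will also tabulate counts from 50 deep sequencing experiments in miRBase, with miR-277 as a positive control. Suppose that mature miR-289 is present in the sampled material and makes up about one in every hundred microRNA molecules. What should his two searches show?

Both searches should find miR-289 readily. At one molecule in a hundred, libraries containing about 1.5 million microRNA reads should yield roughly 15,000 reads for it. In the miRBase experiments, it should recur across comparable samples at something like 10,000 reads per million microRNA reads, alongside the miR-277 control.

Cloning bias could pull those numbers down. RNA ligases favour some sequences and structures over others, and reverse transcription and PCR add further distortion, so an individual microRNA can be misrepresented tenfold or sometimes a hundredfold. Detecting miR-277 shows that the search works, but does not measure how efficiently miR-289 is cloned.

The margin here is very large, however. A hundredfold disadvantage would still leave about 150 reads, and even a thousandfold disadvantage would leave about 15. For zero to become a likely result, recovery would have to be roughly ten thousand times worse than average. That near-total exclusion would also have to persist across 50 further experiments, which add depth and probably some variety of protocols. Nothing given suggests such exceptional behaviour. Requiring a full match will lose some shortened variants, but should retain the annotated mature form.

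The straightforward expectation therefore holds. He should see many miR-289 reads in the cloned libraries, most likely thousands, and repeated detection in miRBase. Bias may shift the count considerably, but it should not make a microRNA this abundant appear absent.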